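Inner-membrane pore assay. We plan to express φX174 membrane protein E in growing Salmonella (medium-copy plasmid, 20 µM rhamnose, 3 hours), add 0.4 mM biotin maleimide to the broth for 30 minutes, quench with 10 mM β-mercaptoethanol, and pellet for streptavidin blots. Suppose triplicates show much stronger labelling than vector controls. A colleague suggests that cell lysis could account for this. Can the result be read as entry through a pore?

Your colleague's suggestion deserves weight because of what E does. It inhibits MraY, blocking peptidoglycan precursor synthesis, so growing cells rupture, typically within tens of minutes of effective expression. Three hours spans roughly five or more doublings. Even if 20 µM rhamnose induces weakly or unevenly, some cells should be lysing before and during labelling, and the survivors could keep the culture's turbidity rising.

Pelleting won't remove that contribution. Lysed envelopes sediment with their inner-membrane proteins and some trapped cytoplasm, and their previously hidden cysteines are open to the probe. Intact cells offer few accessible thiols, since most periplasmic cysteines are in disulfides. If a broken cell labels roughly 20 to 100 times as strongly as an intact one, just 5% lysis would give about two to six times the control signal. E could easily exceed that.

I also considered whether the probe would run out. At roughly 10^9 cells per mL, cytoplasm is about 0.1% of the culture volume, so even 20 mM internal thiol amounts to only 20 µM against your 400 µM probe. Broth thiols will consume some, but exposed cysteines react in seconds to minutes, well within your half hour. The 25-fold excess of mercaptoethanol should stop labelling during processing, but it cannot undo labelling of cells that had already burst.

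So no, this result can't be read as entry through a pore, and lysis is the likeliest explanation. Sample at short intervals after induction, with a labelling pulse of a few minutes, while following microscopy, viable counts and release of a large cytoplasmic protein into the supernatant. Include a control lysed to the same extent by another cell-wall inhibitor, such as fosfomycin. A pore would be supported only by labelling beyond that control, in cells that still retain their cytoplasmic proteins.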